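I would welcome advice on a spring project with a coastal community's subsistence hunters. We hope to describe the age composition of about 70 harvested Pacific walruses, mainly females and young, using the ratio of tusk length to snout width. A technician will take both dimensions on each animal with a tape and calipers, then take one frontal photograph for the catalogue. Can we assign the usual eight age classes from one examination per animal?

Your ratios will come from instruments placed against the animal itself, so they will be the same however its head appears in the catalogue photograph.

Extra views are needed when these ratios are read from aerial stills of female and young walruses. There, about a third of eight-class ages change on an equally good or better frame. Your measurements involve neither a camera angle nor a choice of frame, so you have no need to record video or merge classes on that account.

Use the anatomical landmarks specified by your age key. Measure the exposed tusk and the snout before butchering, without compressing the soft tissue, and flag broken tusks. Divide tusk length by snout width and look up the class. Keep the raw dimensions, and repeat a few measurements as ordinary quality control.

The classes are still estimates of age, particularly at 4–5 and 6–9 years, where the ratios overlap by about half. Note that in your report, and proceed with one examination per animal and all eight classes.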